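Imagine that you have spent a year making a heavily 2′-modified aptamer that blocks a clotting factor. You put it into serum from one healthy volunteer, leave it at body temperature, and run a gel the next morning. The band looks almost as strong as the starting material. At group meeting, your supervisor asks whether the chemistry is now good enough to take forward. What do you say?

That band was produced by two things, your molecule and your volunteer's nucleases. With somebody else's serum, the half-life might be over ten times shorter. Even the oligonucleotide of a licensed medicine can last a day in one serum and only minutes in another, so a fixed pass mark partly grades the donor.

Tell your supervisor you need a yardstick. Order a clinically validated aptamer of similar chemistry, say pegaptanib's oligonucleotide, with PEG status and end protection like yours. Run the pair under identical conditions at 37 °C in three or more separate human sera, none heat-inactivated. Take a prequenched zero, then sample from five minutes out to 24 hours. Fit the full-length signal on a denaturing gel to exp(−kt), take 0.693/k, and divide your half-life by the yardstick's, serum by serum.

Go forward if you match or beat it in reactive serum, last long enough in ordinary sera, and still bind. If nothing decays, find harsher serum. This rule has little validation, so repeat anything close, and remember that circulation time needs an animal experiment.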